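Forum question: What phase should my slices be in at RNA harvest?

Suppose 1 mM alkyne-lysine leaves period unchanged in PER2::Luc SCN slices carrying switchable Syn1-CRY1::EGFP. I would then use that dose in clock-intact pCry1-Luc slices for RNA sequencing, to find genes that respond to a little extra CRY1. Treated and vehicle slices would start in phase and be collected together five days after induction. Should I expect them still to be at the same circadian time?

Best answer: No, expect the treated slices to lag by roughly five hours. Although 1 mM leaves PER2::Luc period alone, it lengthens pCry1-Luc period by about an hour, and that accumulates every cycle. Ordinary rhythmic transcripts could then pass for CRY1 targets.

Keep the dose, but first run both lines alongside each other at vehicle, 1 mM and 10 mM with one virus batch, measuring period change and EGFP at a fixed interval after induction. Schedule from the pCry1-Luc periods, and harvest each group at the same phase of its own rhythm.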